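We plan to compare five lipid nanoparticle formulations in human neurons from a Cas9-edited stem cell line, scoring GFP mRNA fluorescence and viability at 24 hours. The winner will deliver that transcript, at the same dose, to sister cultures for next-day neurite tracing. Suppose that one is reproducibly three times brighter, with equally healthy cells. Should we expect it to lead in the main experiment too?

You're picking a carrier from a reporter screen, so I first checked what it will carry afterwards. Rankings can break down when the payload changes, because carriers needn't handle all payloads equally well. In neurons, the brightest particle with GFP can fall behind once it is loaded with long Cas9 mRNA and a guide, probably through differences in packaging, protection or release.

That requires a change of payload, and you have none. Cas9 did its work back in the stem cells, and your particles will carry the very transcript you screened, at the same dose and for the same time. Expect a lead of roughly threefold again, allowing for batch variation, and use the brightest formulation for your tracing.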